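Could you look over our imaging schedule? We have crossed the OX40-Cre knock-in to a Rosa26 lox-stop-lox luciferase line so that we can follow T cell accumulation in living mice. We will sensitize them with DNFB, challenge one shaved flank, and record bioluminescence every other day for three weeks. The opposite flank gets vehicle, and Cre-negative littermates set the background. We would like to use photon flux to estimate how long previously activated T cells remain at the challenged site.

Change the animals before settling the schedule. This Cre line recombines widely in normal epidermis and hair follicles, so expect the skin itself to emit light. Cre-negative mice cannot reveal that background. Subtracting the vehicle flank will also fall short, because inflammation thickens the epidermis and can increase its signal on the challenged side.

1. Image unchallenged Cre-positive mice, and examine reporter expression in skin sections. The recombined fraction has not been quantified, so see it for yourself. OX40 staining can be negative in recombined skin and will not settle this.
2. Use your mice as marrow donors for irradiated, congenically marked, Cre-negative hosts.
3. Allow eight to twelve weeks, and verify chimerism before sensitizing.
4. Give wild-type marrow to a few Cre-positive luciferase hosts and challenge them identically. They show how much light comes from host tissue, including any surviving host T cells.
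5. To exclude other marrow-derived sources, transfer purified reporter T cells into Cre-negative recipients.

Estimate persistence only from animals whose keratinocytes cannot make luciferase.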